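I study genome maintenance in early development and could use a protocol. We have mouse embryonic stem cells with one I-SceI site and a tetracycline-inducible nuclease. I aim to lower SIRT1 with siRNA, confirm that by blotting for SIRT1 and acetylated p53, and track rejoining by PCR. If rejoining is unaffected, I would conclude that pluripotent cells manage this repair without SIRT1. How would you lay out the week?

What stands out is that both of your knockdown checks average over the whole culture, while your question concerns one site. In human cancer cells with a single engineered break, a strong SIRT1 knockdown can leave substantial chromatin immunoprecipitation (ChIP) signal at that site, with recruitment merely smaller or later. How mouse stem cells behave is unsettled, so build a local measurement into the week. The doses and times below are starting values.

1. On days one, two and three, transfect parallel cultures with 25 nM SIRT1 or non-target siRNA. Plate enough for chromatin and repair samples at every harvest.

2. On day four, collect uninduced cells. Treat the rest with 1 µg/ml tetracycline for 4 hours and wash it out.

3. Harvest at 0, 4, 16, 24 and 48 hours. Keep the late harvests even if cells are scarce, because they distinguish delayed recruitment from none.

4. Fix the chromatin samples at room temperature, first in 0.5 mM disuccinimidyl glutarate for 30 minutes and then in 1% formaldehyde for 10 minutes.

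5. Sonicate, and take a portion for your SIRT1 and acetyl-p53 blots.

6. From the same material, reserve input and immunoprecipitate SIRT1 and H4K16ac, its histone substrate. Run qPCR just beside the cut and normalize to input.

7. Plot occupancy, H4K16ac and rejoining on one time axis. Judge recruitment as a rise over the uninduced sample, and use the mark to see whether local deacetylation accompanies it.

Look first for clear recruitment in the non-target cells, since a flat knockdown trace means something only against that rise. Draw your proposed conclusion, within the PCR's sensitivity, when rejoining is unchanged and the knockdown trace stays flat throughout. If SIRT1 still accumulates, describe its requirement as unresolved and try a knockout or degron line first, with the same two ChIPs at the same harvests.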